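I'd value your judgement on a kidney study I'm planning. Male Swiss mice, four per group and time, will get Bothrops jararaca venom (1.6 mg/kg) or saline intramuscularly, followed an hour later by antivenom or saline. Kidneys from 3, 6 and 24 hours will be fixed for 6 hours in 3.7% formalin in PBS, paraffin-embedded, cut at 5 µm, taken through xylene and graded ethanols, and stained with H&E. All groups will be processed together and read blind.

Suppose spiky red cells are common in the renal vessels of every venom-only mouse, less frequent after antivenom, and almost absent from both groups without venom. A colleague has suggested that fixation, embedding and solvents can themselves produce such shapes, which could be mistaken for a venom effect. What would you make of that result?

I'd read it as a real effect of envenoming on the red cells, which antivenom partly prevents or reverses.

Your colleague is right that red cells can crenate during handling. Changes in tonicity or pH, slow fixation and dehydration can all distort them, and if you had only venom-treated kidneys I'd hesitate. But what would it take for processing to explain this pattern? It would have to produce spikes in every venom-only mouse, fewer in those given antivenom, and almost none in either group without venom. All those kidneys get the same fixative for the same time and go through the solvents together, and the reader doesn't know which is which. Your saline and antivenom-only groups show directly how much crenation the procedure causes by itself, and the answer is almost none. They also show that antivenom alone isn't responsible.

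Could venom make the cells more fragile, so that the spikes only develop in the fixative? Sections can't entirely exclude that, but it would still be a venom-induced change in the cells that antivenom reduces, so your conclusion would stand.

The result also makes biological sense. Venom phospholipases A2 can generate lysophospholipids and fatty acids that expand the outer leaflet of the membrane and produce echinocytes, and the systemic disturbance of envenoming may contribute. Antivenom given an hour later would neutralise circulating toxins after some exposure had already occurred, which fits an intermediate frequency. Your slides wouldn't identify which mechanism is responsible, though.

I'd go ahead as designed. Score the percentage of spiky cells in comparable vessels, obtain one value per mouse, and show all four values for each group and time. I'd then report that venom induces spiculated, echinocyte-like red cells in renal vessels and that antivenom reduces their frequency.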